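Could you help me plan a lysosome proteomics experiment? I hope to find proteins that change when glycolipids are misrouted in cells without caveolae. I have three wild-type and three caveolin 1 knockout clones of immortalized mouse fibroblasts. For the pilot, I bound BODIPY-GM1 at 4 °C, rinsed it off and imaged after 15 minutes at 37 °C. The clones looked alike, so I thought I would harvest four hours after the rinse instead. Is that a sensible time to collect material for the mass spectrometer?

Your cells receive no more lipid after the rinse, however long you wait. Caveolae bud slowly, and other routes probably dominate early uptake, so the matching pilot is expected. Missorting emerges after hours of lipid excess, and your planned harvest might contain no defect to profile. Establish it first.

1. Incubate all clones with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, leaving the probe present throughout.
2. Wash and chase without probe for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red toward the end and image live.
3. For each cell, divide background-corrected BODIPY intensity inside a LysoTracker mask by whole-cell intensity. Estimate chance overlap by shifting one channel more than a punctum's width.
4. Measure retained probe by flow cytometry. Knockouts should retain more, show bright lysosomal puncta and largely lose the perinuclear pool seen in wild type. Use a marker before calling that pool Golgi.
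5. Run cold-binding and 15-minute controls alongside. Matching results argue against unequal labeling or early trafficking as explanations.
6. Exclude a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours. Look for inclusions with 0.5 µM Nile red or electron microscopy.
7. Check probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should be similar between genotypes if missorting explains the accumulation.
8. Ideally, restore caveolin 1 and confirm rescue.

The evidence is largely qualitative and comes from few fibroblast clones, and findings elsewhere are mixed, so verify the difference in your lines before booking the instrument. Then harvest loaded and albumin-only cells of both genotypes, and look for proteins whose response to loading depends on genotype.

Do not shorten the loading without testing, because the minimum effective exposure is unknown. Your hits will describe lipid excess, and their relevance to normal loads or animals will remain open.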